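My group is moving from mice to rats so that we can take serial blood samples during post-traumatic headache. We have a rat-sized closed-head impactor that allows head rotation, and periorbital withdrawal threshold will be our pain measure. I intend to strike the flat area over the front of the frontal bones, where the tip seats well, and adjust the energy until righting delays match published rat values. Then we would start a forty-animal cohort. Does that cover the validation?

It leaves out the contact site, which could determine whether you get facial pain behavior at all. In mice, repeated hits over bregma can cause marked periorbital allodynia, while the same hits a few millimeters forward leave thresholds almost normal. Unconsciousness lasts about as long either way. Tuning to righting time could therefore give you forty concussed rats without the phenotype you need.

That mouse evidence is sparse, and its distances should not be copied onto a rat skull. Test the question locally.

1. Take starting settings from rat work that reports both facial thresholds and impact location.
2. Map bregma to external landmarks, and verify contact with an inked tip.
3. Compare shams with bregma and frontal groups at one energy and impact count, testing on several days.
4. Model threshold as the sham mean plus a site effect, and estimate the gap between sites with its confidence interval.
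5. Seek agreement from grimace scores around day five and trigeminal Egr1 around day seven.

Choose the site that produces allodynia, and recalculate the cohort size from its data before collecting blood.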